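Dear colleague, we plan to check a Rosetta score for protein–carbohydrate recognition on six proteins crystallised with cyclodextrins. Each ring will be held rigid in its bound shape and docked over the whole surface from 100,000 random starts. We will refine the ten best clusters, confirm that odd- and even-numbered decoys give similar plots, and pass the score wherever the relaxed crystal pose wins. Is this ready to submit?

I would change one stage first. All your safeguards operate on what the initial search happens to deliver, while the expected winner bypasses that search altogether. When individual trials explore only a small neighbourhood, whole regions of low energy can go unrepresented, and later checks inherit the omission.

In your case, the crystallographic sugar site is guaranteed a hearing. A groove that the score wrongly likes better counts only if a ring lands close enough to settle into it. Any resulting mistake would be a false pass.

For protein–protein docking, it is established that standard RosettaDock can miss funnels below the native with this many starts. A cyclodextrin is smaller and may be easier to sample, so treat this as a suspicion to be tested.

Your ten clusters and odd–even comparison cannot test it, as neither includes a basin that was never visited. Put replica exchange before refinement, beginning with two targets. Choose three temperatures afresh for the sugar, seeking overlapping energy distributions, about a quarter of swaps accepted, and repeated release and rebinding. Run four independent simulations and refine the cooler poses broadly, exactly as for the crystal pose. Fail any target showing a clearly deeper wrong site, and reserve provisional passes for converged searches that leave the native clearly lowest.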